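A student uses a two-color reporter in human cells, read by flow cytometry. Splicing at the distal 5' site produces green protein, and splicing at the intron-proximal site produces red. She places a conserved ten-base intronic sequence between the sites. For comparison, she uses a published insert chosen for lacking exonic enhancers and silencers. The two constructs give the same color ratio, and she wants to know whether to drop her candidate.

**1. Most people would call the candidate inactive. Is that justified?**

No, its activity is unresolved. The published insert could contain an intronic element, so both sequences may be equally active.

**2. Which way would that mislead her?**

Between competing sites, such elements usually suppress the proximal one. Against a suppressing control, real suppressors look inert.

**3. What should she do?**

She should screen six to nine unrelated, length-matched controls, junctions included, against conserved intronic and exonic motifs. She should measure them all, since some act without recognized motifs, and compare her candidate with their average.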